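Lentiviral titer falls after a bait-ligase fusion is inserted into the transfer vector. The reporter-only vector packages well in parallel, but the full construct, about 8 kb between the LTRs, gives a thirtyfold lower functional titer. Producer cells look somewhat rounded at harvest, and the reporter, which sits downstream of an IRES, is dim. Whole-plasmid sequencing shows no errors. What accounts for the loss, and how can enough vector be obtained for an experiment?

Length probably accounts for part of the loss, compounded by undercounting of the dim IRES reporter. Rounding suggests bait toxicity too, if the reporter-only producers look healthier.

Compare both vectors by p24 and by integrated copies in transduced cells. Low p24 suggests producer toxicity, normal p24 with few copies suggests poor genome packaging or transfer, and good copy numbers with little fluorescence mean undercounting.

For now, scale up, harvest at 48 and 72 hours, concentrate 50- to 100-fold, and spinoculate at 800 g for 90 minutes. Sort and expand the positive cells, since low copy number suits proximity labeling anyway.

If that falls short, replace the IRES with P2A, saving about 500 bases and usually brightening the reporter. Use an inducible promoter for toxicity, or piggyBac to bypass packaging.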